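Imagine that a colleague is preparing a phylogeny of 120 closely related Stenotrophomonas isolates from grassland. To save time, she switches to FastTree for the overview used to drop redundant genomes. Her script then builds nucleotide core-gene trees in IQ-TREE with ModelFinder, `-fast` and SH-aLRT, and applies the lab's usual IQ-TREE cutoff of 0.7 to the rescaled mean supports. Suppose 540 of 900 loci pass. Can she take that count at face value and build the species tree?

Yes, she can. A switch to FastTree causes trouble when its supports are judged against a cutoff set for IQ-TREE. In nucleotide gene trees with many close relatives, they can average so much higher that hardly any locus is rejected.

In her workflow, every support that reaches the filter comes from IQ-TREE. FastTree only provides the overview for spotting redundant genomes, which is a reasonable use for it. Its supports neither select nor weight loci, so she has no need to compare the programs or adjust the threshold.

The count has its ordinary meaning: 60% of the loci have a mean internal SH-aLRT support of at least 70 on IQ-TREE's original scale. With the other 40% removed, the filter is plainly selective. That alone does not show that the species tree will be more accurate than one built from all 900, and she need not claim so.

She should report the program, the 0.7 cutoff and the 60% retained, and build the species tree from the 540 loci.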